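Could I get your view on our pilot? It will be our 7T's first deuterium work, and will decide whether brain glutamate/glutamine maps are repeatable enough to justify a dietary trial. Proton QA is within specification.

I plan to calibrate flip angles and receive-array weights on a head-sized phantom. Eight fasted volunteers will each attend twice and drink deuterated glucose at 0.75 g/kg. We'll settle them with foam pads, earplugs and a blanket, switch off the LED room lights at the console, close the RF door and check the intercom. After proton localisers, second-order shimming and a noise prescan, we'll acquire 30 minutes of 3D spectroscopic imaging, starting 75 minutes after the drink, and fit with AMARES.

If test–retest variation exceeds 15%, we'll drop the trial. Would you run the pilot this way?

Since a poor result will cancel the trial, we need to know whether the variation would belong to the method or to something fixable. Labelling may still be rising at 75 minutes, but fasting, dosing by weight and a fixed window should make visits comparable. Padding and coarse voxels limit motion effects, and AMARES suits a sparse, well-shimmed spectrum. Phantom calibration is imperfect, although deuterium fields depend much less on the individual head than proton fields do, and a stable bias largely cancels between visits.

What has this scanner never been shown to do? At 7T we receive deuterium at roughly 46 MHz, whereas proton QA tests near 300 MHz. Passing that QA says little about interference in our band. Switching electronics can emit at tens of megahertz, and closing the RF door offers no protection from sources inside the room.

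That draws our attention to the LED lights and intercom. Switching lights off at the console may leave their drivers powered, or merely dim them to zero, so darkness does not guarantee electrical quiet. The phantom might also be calibrated with the lights on, leaving the volunteers' actual conditions untested. Our glutamate/glutamine signal is weak, and a drifting spike or raised noise floor could push its fitted variation beyond 15%.

Would the noise prescan protect us? It might reveal obvious spikes if someone inspected its spectrum, but it usually just supplies noise scaling and channel covariance. Without a quiet reference, we could accept broadband interference as the normal sensitivity of a new coil.

I would run the pilot with one precaution beforehand. We record deuterium noise spectra and phantom signal-to-noise in the exact volunteer setup, compare them with lights on and with lighting and accessories electrically isolated, and eliminate any source we find. I cannot say that this room is noisy, but I am fairly confident that the present checks could miss interference large enough to cancel a worthwhile trial.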